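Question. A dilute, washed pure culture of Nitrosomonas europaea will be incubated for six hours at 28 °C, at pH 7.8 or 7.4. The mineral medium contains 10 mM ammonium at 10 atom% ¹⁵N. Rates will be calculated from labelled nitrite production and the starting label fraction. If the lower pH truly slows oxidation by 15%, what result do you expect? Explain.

Model answer. The calculation takes one input on trust, and a mistaken input distorts the output, as when overstated ion permeabilities make a voltage dye seem too sensitive. Here the input is an unchanging label fraction. In natural water, unequal regeneration of unlabelled ammonium could by itself produce an apparent 15% inhibition.

That requires regeneration to be appreciable relative to the pool. A dilute culture releases negligible ammonium against 10 mM, so the fraction stays essentially at 10% at both pH values.

The calculated rate should therefore be about 15% lower at pH 7.4. Divide by the starting fraction as planned, and read the difference as real slowing.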